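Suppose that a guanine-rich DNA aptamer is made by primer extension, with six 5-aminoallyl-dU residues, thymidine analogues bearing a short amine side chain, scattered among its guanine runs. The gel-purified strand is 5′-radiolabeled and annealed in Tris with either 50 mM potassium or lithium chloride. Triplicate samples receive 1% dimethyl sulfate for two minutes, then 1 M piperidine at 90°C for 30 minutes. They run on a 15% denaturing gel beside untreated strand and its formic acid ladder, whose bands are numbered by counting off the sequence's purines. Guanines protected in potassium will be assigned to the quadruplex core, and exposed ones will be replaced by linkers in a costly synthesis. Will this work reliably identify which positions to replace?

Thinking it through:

Dimethyl sulfate methylates guanine N7, which is hydrogen bonded within a quartet, so protection in potassium relative to lithium is a reasonable sign of core membership. The side-chain amines could also be methylated, but they are mostly protonated near neutral pH and vastly outnumbered by reagent, so they should not starve the reaction.

Their positive charges will slow fragments on the gel. However, the ladder comes from the same modified strand, so matching fragments shift together. Uneven spacing alone would not spoil our count.

Counting does require that every ladder band be a purine, and that is less secure. Ordinary thymidine withstands formic acid and hot piperidine, but aminoallyl-dU has a double bond conjugated to the ring and a reactive amine attached. Pyrimidines altered at this position can become vulnerable to oxidation or addition across the ring's double bond, giving sites that hot piperidine cleaves. We cannot assume these six survive. If they break, they could add bands among the guanine runs in both the ladder and the footprints. Each extra band counted as a purine would shift all subsequent assignments by one, and cleavage unaffected by folding would resemble an exposed guanine. We might then replace a core residue.

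Would our controls catch this? The untreated strand never meets hot piperidine, so it could look perfectly clean. Triplicates would repeat the error, and agreement between ladder and footprint would reassure us falsely. Surplus bands might warn us, but compressed guanine runs make totals hard to check.

We should not order the synthesis from this gel alone. Cleavage at the analogues is uncertain, but plausible enough to make misnumbering a serious risk. We should add a piperidine-only lane of the modified strand to reveal breaks that need no methylation, and verify the numbering with dideoxy ladders made using the same labeled primer and analogue, allowing for their different fragment ends. Only independently located guanines that remain exposed in potassium should become candidates for linkers.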